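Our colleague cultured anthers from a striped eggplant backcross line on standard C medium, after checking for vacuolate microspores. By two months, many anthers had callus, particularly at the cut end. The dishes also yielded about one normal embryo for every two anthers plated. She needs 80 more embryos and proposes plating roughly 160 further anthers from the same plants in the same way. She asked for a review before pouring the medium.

Induction medium can decide whether properly staged eggplant anthers produce callus or embryos. When a genotype gives nothing but callus on C medium, it is worth testing half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside before scaling up. This line, however, already gives a normal embryo per two anthers, so that problem is absent. She should continue on C medium. Her estimate holds, since 80 divided by 0.5 is 160. She can disregard the somatic callus at the filament and confirm the regenerants' origin with flow cytometry and markers as usual.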